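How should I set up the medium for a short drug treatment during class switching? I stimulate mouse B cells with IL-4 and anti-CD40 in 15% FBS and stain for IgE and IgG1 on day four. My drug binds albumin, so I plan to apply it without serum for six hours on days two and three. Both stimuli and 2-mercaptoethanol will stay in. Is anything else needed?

**Best answer:** The IgE cells you count arise partly because glucocorticoids in FBS promote switching. Two six-hour gaps lower IgE even with the stimuli present, while IgG1 barely moves and gives no warning.

Add corticosterone or dexamethasone during both gaps, equally in drug and vehicle wells. About 100 ng/mL restores IgE without adding protein. That dose is not optimized, so titrate it in drug-free cultures, using identically washed cells kept in serum as your reference. From the IgE percentages, calculate (supplemented − unsupplemented) / (continuous serum − unsupplemented), and choose a dose giving about one.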